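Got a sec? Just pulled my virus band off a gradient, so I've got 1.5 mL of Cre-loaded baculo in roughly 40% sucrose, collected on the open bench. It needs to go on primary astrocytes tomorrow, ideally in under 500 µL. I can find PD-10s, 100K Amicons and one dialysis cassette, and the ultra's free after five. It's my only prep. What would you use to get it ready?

Use the ultra, since one spin removes the sucrose and gets your volume down. In the hood, dilute to about 12 mL with cold sterile PBS, or more to fill your tube, bringing the sucrose to 5% or less.

I wouldn't filter it, despite the open bench. Filtering concentrated baculo can sharply cut protein delivery while barely changing the titre, possibly by shearing the envelope. Diluting first may not protect it, so don't risk your only prep.

Spin in a sterile tube at about 80,000 g for 75 minutes at 4°C. Mark where the pellet should be, as it may be invisible. Draw off the supernatant, add 200 µL of PBS and leave it covered in the fridge overnight. Tomorrow, resuspend by slow pipetting without frothing, then rinse the tube with another 100 µL and pool. Keep the supernatant until you know the prep works.

This won't sterilise it, so use pen/strep and keep the treated astrocytes on their own plate. Put a few microlitres in broth too, and discard the prep and plate if anything grows.

If the ultra falls through, dilute the same way, then use a sanitised, rinsed Amicon in short spins at about 2,000 g, stopping near 400 µL. It's second choice because virus can stick to the membrane, so check Cre delivery on reporter cells if you can. The PD-10 and dialysis would both increase your volume and leave you needing to concentrate anyway.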